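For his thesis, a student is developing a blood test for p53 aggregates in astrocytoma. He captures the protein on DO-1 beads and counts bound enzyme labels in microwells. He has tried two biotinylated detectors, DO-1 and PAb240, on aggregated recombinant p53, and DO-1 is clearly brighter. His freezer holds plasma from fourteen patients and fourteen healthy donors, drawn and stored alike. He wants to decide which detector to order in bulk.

**1. Does the brighter response justify ordering DO-1?**

It does not, because his test never asked the detector to ignore normal p53 in plasma. Native dimers and tetramers carry several DO-1 sites, so they can be captured and detected just as aggregates are. This is probably why healthy donors tend to read high with DO-1 on both sides. PAb240 needs a site uncovered by unfolding and largely ignores folded protein.

**2. Which experiment should decide the order?**

He should test all 28 plasmas with each detector, keeping DO-1 capture and including blanks. For each detector, he should plot enzymes per bead by group and calculate the ROC area. He should buy the one that separates patients from donors and leaves donors near the blank. That is likely to be PAb240, despite its smaller signal.

**3. What would a raised PAb240 reading leave unproven?**

It would not prove aggregation, since unfolded monomers also bind. He can check by pull-down and super-resolution imaging alongside denatured monomer. Nor would it establish a TP53 mutation or a particular tumour type, and any cutoff would need independent validation.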